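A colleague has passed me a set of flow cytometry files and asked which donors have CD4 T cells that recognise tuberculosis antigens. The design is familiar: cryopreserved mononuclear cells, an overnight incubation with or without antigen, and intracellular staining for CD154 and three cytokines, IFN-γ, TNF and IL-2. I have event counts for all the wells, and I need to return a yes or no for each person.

These counts arise from a mixture of cells that recognised antigen, cells that were already active, and cells activated non-specifically in culture. For CD154 after a night's incubation, the last two can dominate. Subtracting the control removes neither sampling noise nor extra non-specific activation in the antigen well, so net CD154 could have me labelling many unsensitised donors positive.

I'll therefore review each marker's raw background, then score CD4 cells positive for any of the cytokines, listing CD154-only cells apart. I'll test each donor's paired positive and total counts with MIMOSA, or with one-sided Fisher's tests and Benjamini–Hochberg correction. A yes needs a false discovery rate of 0.01 or less together with at least three times the control frequency. Weak responders will sometimes get a no.

Support for distrusting CD154 is slim and varies between labs, so I should test it here. I'll run local donors with positive and negative interferon-gamma release assays identically and see which markers tell them apart. Meanwhile, I'll treat the CD154-only signal as unresolved.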